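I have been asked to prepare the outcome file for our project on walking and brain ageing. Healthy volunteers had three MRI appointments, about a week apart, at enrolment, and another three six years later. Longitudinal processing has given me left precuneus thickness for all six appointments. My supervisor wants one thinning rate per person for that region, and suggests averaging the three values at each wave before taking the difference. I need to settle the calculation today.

Could this average discard any real differences in thinning? That happens when different cortical regions are combined. Each has partly its own rate of change, so true slope variance falls along with error, and the overall mean ends up about as reliable as an ordinary region.

My three values all describe the same region within a fortnight or so. Ageing over that interval is negligible, and all three lie on the same six-year trajectory. Averaging therefore leaves true slope variance intact. The appointments fall on different days, so their errors should be largely independent, and the average should have about a third of the error variance of one scan.

With true slope variance S and single-scan error variance E, one scan at each end would give a reliability of S/(S + E/18). Three at each end give approximately S/(S + E/54), which is a straightforward gain.

I will do as suggested. I will average within each wave, subtract baseline from follow-up, divide by the years between the average appointment dates, and express the rate as a percentage of baseline thickness.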